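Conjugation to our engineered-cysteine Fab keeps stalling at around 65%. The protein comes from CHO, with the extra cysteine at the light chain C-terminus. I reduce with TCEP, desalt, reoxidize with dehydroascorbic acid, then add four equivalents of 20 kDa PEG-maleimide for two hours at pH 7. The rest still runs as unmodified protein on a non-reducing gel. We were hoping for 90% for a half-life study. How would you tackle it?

My best bet is that a third of your protein has no free thiol when the PEG goes in. Check intact mass before reduction, after reduction and after reoxidation, treating an aliquot of each with excess N-ethylmaleimide. The reoxidized Fab should gain exactly one 125 Da adduct.

The likeliest cause is the wrong disulfide forming during reoxidation. Your extra cysteine sits close to the native interchain cysteine, so they can scramble or overoxidize. Look for unreactive Fab, dimers or separated chains, and titrate dehydroascorbic acid from 2 to 15 equivalents, sampling over three hours at room temperature.

Next is incomplete uncapping, seen as an extra 119 Da for cysteine or 305 Da for glutathione. If these survive reduction, try 10 to 20 equivalents of fresh TCEP for two hours. If they disappear and return, desalt more thoroughly. Include 1 to 2 mM EDTA and conjugate immediately.

Also check the starting material for the mass of an Fd (VH-CH1) homodimer, especially if you purified on CH1 resin. Some heavy chains are secreted this way, passing for Fab on a gel but lacking the light chain and hence your cysteine. If it's there, light chain affinity capture should remove it. Transfect more light chain plasmid next time.

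If N-ethylmaleimide labels nearly everything, suspect hydrolysed PEG-maleimide or slow coupling. Desalt after reoxidation, concentrate to 5 mg/mL and use freshly dissolved PEG from a new vial. Spiking a stalled reaction with four fresh equivalents tests this in an afternoon.

If correctly paired Fab still plateaus, move the cysteine to a heavy chain hinge position. For this study, though, cation exchange around pH 4.5 to 5 should give over 90% purity from your existing mixture, with PEGylated Fab eluting before unmodified Fab.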